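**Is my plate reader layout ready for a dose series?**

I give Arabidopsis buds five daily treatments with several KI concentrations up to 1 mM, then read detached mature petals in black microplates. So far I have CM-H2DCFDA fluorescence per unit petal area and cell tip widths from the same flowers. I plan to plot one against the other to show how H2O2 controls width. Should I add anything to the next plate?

**Accepted answer:** Add wells of sibling petals stained with dihydroethidium. Whatever instrument you use, repeated KI can drive superoxide up as H2O2 falls, so your horizontal axis may conceal a second variable. Expect KI wells to outshine mock with this dye, and choose one gain that keeps the brightest in range. Subtract blanks, correct for area and divide by mock for each dye at every dose. Experience elsewhere is mixed, so confirm the rise yourself. If you see it, plot both signals and state that width could depend on either or both.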